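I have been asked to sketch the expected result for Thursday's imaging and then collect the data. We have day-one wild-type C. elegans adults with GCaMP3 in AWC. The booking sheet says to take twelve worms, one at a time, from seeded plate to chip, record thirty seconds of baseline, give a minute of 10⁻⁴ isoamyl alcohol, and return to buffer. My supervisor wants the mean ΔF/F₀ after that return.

First I need to base the sketch on when these worms last ate. They will have only just left food, so I will draw the mean near zero after odor removal. Shrinking the textbook peak would be wrong, because feeding can shut this response off almost entirely.

If we want the rise, I must add time on a food-free plate. I don't know how much, so I'll pilot 0, 15, 30, 60 and 120 minutes, chip time included, with ten or more fresh animals apiece, and keep the shortest reliable interval. Not every lab finds the same dependence on feeding, so this also tests my sketch.

I'll compute (F − F₀)/F₀ against the thirty-second baseline and plot individual peaks beside the mean. Matched buffer-only switches will show what noise and spontaneous activity contribute.

Thursday's session needs starved wild types in any case. If they respond while the fed worms stay flat, the sensor and delivery are working. Stronger odor probably wouldn't help, and I couldn't conclude that the fed worms are unable to smell.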